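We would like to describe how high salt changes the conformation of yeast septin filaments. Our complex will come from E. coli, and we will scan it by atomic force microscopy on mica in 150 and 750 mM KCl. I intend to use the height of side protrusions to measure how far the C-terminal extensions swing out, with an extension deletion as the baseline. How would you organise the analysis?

Test the protein for lipid and detergent before converting any height into a conformation. In 750 mM KCl on mica, one yeast septin complex is known to show side dots that certain extension deletions remove. They are probably E. coli lipid, and your baseline would subtract an extension and its cargo together. Whether they occur at physiological salt is unsettled, so examine both conditions.

Take equal amounts of dotted and bare constructs through a chloroform and methanol extraction. Run thin-layer chromatography with a buffer blank and standards for phospholipid and detergent. Also extract a sample spiked with at most the lipid that the dots could hold, given their size and number.

If only the spike shows among the extracts, favour protein and proceed. If the preparations contain either substance, a salt effect could reflect bound material rearranging. A CHAPS wash of the immobilized complex is then worth trying. Remove the CHAPS, verify that the complex is whole, and rescan with and without lipid.

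Schedule the extraction ahead of the salt comparison, and record the measurement for now as extension-dependent height.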